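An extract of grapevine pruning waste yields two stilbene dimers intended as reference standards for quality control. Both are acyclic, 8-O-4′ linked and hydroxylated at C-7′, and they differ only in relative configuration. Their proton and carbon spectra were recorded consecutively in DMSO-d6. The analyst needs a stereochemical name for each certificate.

An observed coupling is a population-weighted average over conformers, J = Σ pᵢJᵢ. Different diastereomers can therefore share one value. This probably explains why both give J(7′,8′) slightly exceeding 6 Hz in DMSO. Couplings and ROE fail even in 7′-ethers, so hydroxyl bonding cannot explain everything.

Carbon shifts average different local environments and need not coincide. Empirically, threo has C-7′ and C-8′ about 0.5–1 ppm higher, so assign it provisionally that way. Since solvent can change conformer populations, verify in acetone-d6, expecting the threo alcohol near 7 Hz and erythro near 6 Hz.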